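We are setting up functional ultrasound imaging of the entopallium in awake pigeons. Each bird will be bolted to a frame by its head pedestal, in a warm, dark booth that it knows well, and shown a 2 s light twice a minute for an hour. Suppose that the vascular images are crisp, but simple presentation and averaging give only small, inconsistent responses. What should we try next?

Before changing the probe or adding trials, consider that nothing in this hour rewards the subject for staying awake. An instrument can work perfectly while the animal beneath it disengages, and a longer session only adds to the tedium. In MRI, habituated pigeons doze with their eyes shut, which probably costs some of the averaged response. I suspect the same in your booth, in which case you might abandon a sound technique as insensitive. Infrared video of the eyes would show whether they are closing.

Next, I would try thirsty birds and a sip with every light, with no response demanded. Get approval to remove water overnight, pump about 0.2 ml into a cup at the beak during each stimulus, withdraw it after 1 s, and give free access when you finish. This comes from practical experience in the scanner, and should steady your responses if sleep is to blame. Drinking hardly disturbs a rigidly held skull, but Doppler signals are sensitive to tissue movement, so compare frames with and without swallowing. Accept that the response will be to light and water together, keep your region of interest within primary visual tissue, and put a piezoelectric sensor under the free lower jaw so that you know when each drink occurs.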